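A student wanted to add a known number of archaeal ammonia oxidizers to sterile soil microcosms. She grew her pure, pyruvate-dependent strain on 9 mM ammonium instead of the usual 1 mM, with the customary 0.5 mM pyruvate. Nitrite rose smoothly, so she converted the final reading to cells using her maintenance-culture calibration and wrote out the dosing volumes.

Those volumes could deliver far too few cells. Pyruvate gets used up neutralizing peroxide as ammonia is oxidized, and without enough, multiplication can cease while nitrite still accumulates. She should count this culture and calculate each dose as cells wanted divided by measured density. Next time, she should supply at least half as much pyruvate as total ammonium, which means 4.5 mM here. That proportion is a provisional recipe from Nitrososphaera viennensis, so she should use late counts to check that her strain keeps pace with nitrite.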